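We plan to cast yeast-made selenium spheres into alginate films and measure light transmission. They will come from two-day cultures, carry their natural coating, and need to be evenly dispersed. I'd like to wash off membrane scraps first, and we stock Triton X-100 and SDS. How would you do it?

Whatever dissolves the scraps will also reach the layer that keeps your spheres apart. Such a layer may depend on a small part of its material, so even a wash that takes little can leave particles sticky. Your films would then be patchy, and you might blame the casting.

With bacterial selenium spheres, 2% Triton removes less of the lipid-rich cap than boiling 10% SDS, yet can aggregate them more. SDS sometimes preserves diameter and sometimes increases it, for unknown reasons. Laboratories disagree, and for yeast this is only a suspicion, so choose by testing.

Compare untreated portions with Triton (27°C, 20 minutes) and SDS (100°C, 30 minutes), washing all twice in water. Assay lipid, protein and carbohydrate on the pelleted spheres. Separately, measure diameter and polydispersity and look for clusters by electron microscopy. Adopt a detergent only if it leaves them dispersed.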